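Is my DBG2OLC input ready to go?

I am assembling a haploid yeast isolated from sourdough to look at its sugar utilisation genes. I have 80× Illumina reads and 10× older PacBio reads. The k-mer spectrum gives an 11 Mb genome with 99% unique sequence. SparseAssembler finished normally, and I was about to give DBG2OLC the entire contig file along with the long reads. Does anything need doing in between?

You can go ahead with the entire file.

Contigs need thinning by depth and length mainly when a genome is large and full of repeats. There, many repeat copies collapse into unusually deep contigs, and DBG2OLC, which uses contigs as anchors, links long reads that do not belong together. Your genome is 99% unique. Nearly all of its sequence points to a single location, so there is little to gain from such a cull.

Use unscaffolded contigs and the PacBio reads that are 1 kb or longer. A reasonable first setting is `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, which you can tune while following both N50 and assembly size. Give that same contig file to the consensus step, and polish the result with your Illumina data.

Before examining the sugar genes, see whether the total is near 11 Mb and BUSCO recovery is high. Then align the short reads to it. Most should pair properly, with one main peak each for coverage and insert size.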